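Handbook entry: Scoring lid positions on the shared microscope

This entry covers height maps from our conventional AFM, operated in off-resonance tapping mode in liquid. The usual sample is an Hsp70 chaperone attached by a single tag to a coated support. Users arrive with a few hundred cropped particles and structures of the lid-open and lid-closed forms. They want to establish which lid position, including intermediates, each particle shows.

This instrument records lines in succession, and a tethered protein shifts between them. Static template matching fits the resulting ragged outline at the lid's expense, even with a measured tip and limited tilt.

1. Run molecular dynamics from points along the transition. Cluster to RMSD below 2 Å within states and above 3 Å between them. Keep thousands of snapshots to represent each state's variability.

2. Render clean images at your pixel size. Randomize position, plausible orientation, tip radius (1–3 nm) and half-angle (5–30°), checking that these ranges cover your probe.

3. Render a distorted partner line by line, drawing a fresh Gaussian offset from the starting pose each time. Use standard deviations of 0.9 nm laterally, 2.5° in tilt and 5° in-plane, capped at 1.2 nm, 5° and 10°. Add 0–0.3 nm white noise. This step matters most because it teaches the network to disregard ragged edges.

4. Adjust these high-speed AFM starting values until simulations span your images' raggedness. Be generous, because distortion far beyond training can make about half the assignments wrong.

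5. Train a vision transformer with a classifier and denoising decoder on min–max-scaled images. Minimize 100 × mean squared error against the clean image plus cross-entropy. Allow at least a million images and a few GPU-days.

6. Zero real backgrounds, center, crop and classify. Then fit only the assigned state's central structure to the denoised image, so orientation cannot sway the assignment.

7. Test on distorted images from held-out trajectories and merge confused states. Experimental support is thin, so check for preserved shapes, attention on the lid, plausible tilts and independently supported populations. High entropy, −Σp ln p, can flag unsampled conformations, although distortion across the lid can produce confident errors.

Retrain for each protein. Tip-induced deformation and lid movement within a frame are not modeled, so confirm that states outlast your scan.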